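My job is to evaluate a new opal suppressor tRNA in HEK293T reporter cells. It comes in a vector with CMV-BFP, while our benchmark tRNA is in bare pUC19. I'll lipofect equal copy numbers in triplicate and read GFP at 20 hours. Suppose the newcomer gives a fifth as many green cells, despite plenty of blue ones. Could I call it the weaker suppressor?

The two genes differ in their surroundings as well as their identity, since only one shares its DNA with a heavily transcribed unit. Such a neighbour can alter a gene's output even when another polymerase reads it, and the gene then gets the blame.

Here the known direction is against the newcomer. A strong Pol II cassette such as CMV-BFP can lower the fraction of cells showing Pol III tRNA activity severalfold, to under 2% by 20 hours. Misplacement of the plasmid within the nucleus is the proposed explanation, though unproven. Abundant blue cells wouldn't reassure me, nor would bright green ones, because both can stay near normal. I could discard a perfectly good tRNA.

So that result wouldn't rank them. I'll move the new gene into the same bare pUC19 and co-transfect BFP on its own plasmid with each tRNA. I'll run the original vector alongside, match copy numbers, level the DNA mass with promoterless filler, and include BFP alone for background. Only if the newcomer still turns fewer of all live cells green in the matched backbone will I call it weaker.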